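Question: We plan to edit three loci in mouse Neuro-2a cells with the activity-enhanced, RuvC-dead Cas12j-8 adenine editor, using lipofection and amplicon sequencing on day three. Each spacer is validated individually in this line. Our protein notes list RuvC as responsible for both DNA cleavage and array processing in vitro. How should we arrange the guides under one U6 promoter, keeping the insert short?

Best answer: The usual concern in a new line is whether the editor works there at all, and your single guides settle that. Less obvious is that your design hangs on a property measured outside cells. A protein that can't perform a step alone may still get its job done in a cell, and whether it does has to be found by experiment.

Reading your notes literally, you would insert two tRNAs and lengthen the cassette by about 80%, perhaps for nothing. In HEK293T cells, this RuvC-dead editor edits three sites from a plain array roughly as well as from single guides, and a 3′ ribozyme seems dispensable. Because the explanation is unknown, I can only suspect that Neuro-2a will behave likewise.

To find out, clone three repeat-spacer units and a terminator, with no processing elements. Transfect Neuro-2a with that array, with each guide separately, and with a pool of the three plasmids, keeping editor and total guide DNA equal. Keep the array if it matches the pool. If both trail the single guides, look at guide dose or competition for the editor. If only the array trails, try reordering spacers or adding a terminal repeat or 3′ ribozyme, and then internal elements, though none is a demonstrated fix.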